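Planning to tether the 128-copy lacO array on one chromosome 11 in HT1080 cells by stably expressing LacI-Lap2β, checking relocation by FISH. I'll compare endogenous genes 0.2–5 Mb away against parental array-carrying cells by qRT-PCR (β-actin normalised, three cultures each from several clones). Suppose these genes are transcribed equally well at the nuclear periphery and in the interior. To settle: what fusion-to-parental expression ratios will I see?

Let's follow the tagged chromosome through a cell's day. After mitosis, the envelope reforms, LacI-Lap2β catches the array, and the neighbouring DNA spends much of interphase near the edge. By our assumption, polymerase works just as well there. The clones have lived like this for many generations, so their mRNA pools have settled, and prompt lysis gives those pools little time to change.

What else does that chromosome feel? Its array is now coated with repressor, so we should ask whether binding alone could silence the neighbours. Bound LacI can obstruct an adjacent promoter or a passing polymerase, and Lap2β can recruit a histone deacetylase. But our array is only several kilobases long, and the nearest gene is 200 kb away. We also measure the untagged homologue. With two equally active copies, a ratio of 0.75 would require the tagged allele to lose half its output. Obstruction cannot reach that far, and such strong chromatin spreading from a small array is unlikely, particularly across megabases.

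The cell has also been through selection and cloning, and now carries extra Lap2β. Could that shift its expression generally, or move β-actin? Individual clones may well wander by, roughly, a few tens of percent. However, those differences should mostly fall in both directions across clones, and we have no particular reason to expect a consistent shift in healthy cells that tolerate the fusion. A β-actin change would move all our ratios together regardless of distance, which a few unlinked genes would reveal.

So we should see fusion-to-parental ratios of about 1 throughout the 0.2–5 Mb region, with clone-to-clone scatter and no consistent trend with distance, even when FISH shows clear relocation. If position makes no difference to transcription, LacI binding is unlikely to manufacture apparent repression at these distances.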